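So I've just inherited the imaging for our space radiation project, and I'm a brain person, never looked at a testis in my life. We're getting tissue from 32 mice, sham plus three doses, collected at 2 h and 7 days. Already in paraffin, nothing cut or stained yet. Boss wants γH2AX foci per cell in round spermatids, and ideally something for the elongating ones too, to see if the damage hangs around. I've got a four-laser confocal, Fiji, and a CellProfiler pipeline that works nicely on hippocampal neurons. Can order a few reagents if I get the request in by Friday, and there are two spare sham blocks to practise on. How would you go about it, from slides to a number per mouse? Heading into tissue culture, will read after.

I'd stain for γH2AX with DAPI and PNA, an acrosome marker that identifies spermatids and tubule stage, then adapt your pipeline. By Friday, order rabbit anti-γH2AX, a far-red secondary and green fluorescent PNA.

Practise on the spare blocks. Cut 5 µm sections, dewax, heat in pH 6 citrate for 20 minutes and block. Try the primary at 1:250 to 1:1000 overnight at 4°C, then add secondary and PNA for an hour. Bright patches in spermatocytes are normal sex bodies, your positive control. Check a high-dose 2 h section before fixing settings, then stain coded slides in batches containing every group.

While practising, look in single planes for γH2AX that follows the PNA. The antibody may cross-react with the acrosome, which hugs the nucleus and could add false foci. This is unconfirmed and doesn't show up everywhere, so subtract a slightly dilated PNA mask from the nuclei only at stages with overlap.

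Round spermatids lie towards the lumen and have small nuclei with a central DAPI-bright spot. Take 63x stacks at 0.3 µm steps from ten tubules with cap-shaped acrosomes (roughly stages VI to VIII). Project a fixed depth (or score in 3D if masking), outline the spermatid layer in Fiji and retune CellProfiler's nuclear size and focus threshold against hand counts.

Elongating spermatids break their DNA naturally, then compact it and restrict antibody access, so report stage-matched nuclear intensity as exploratory.

Average foci per nucleus over about 200 round spermatids per mouse, then analyse by dose and time. Bear in mind that cells advance in seven days: many irradiated round spermatids will be elongating, and the youngest round ones were irradiated as spermatocytes.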